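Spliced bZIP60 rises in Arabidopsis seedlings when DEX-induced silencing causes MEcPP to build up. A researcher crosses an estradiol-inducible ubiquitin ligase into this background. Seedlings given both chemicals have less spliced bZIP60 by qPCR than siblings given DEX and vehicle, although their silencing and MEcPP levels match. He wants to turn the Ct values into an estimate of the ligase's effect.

Crediting the ligase with this drop ignores that estradiol itself can lower the marker, even with MEcPP unchanged.

Let y = Ct(reference) − Ct(marker), a log2 scale on which fold effects add. Under DEX, adding estradiol shifts the double transgenic by E + T, the steroid and transgene effects. It shifts the parental silencing line by E alone. Hence T = shift(double transgenic) − shift(parent), the genotype × estradiol interaction.

So run both lines together on DEX, with estradiol or vehicle, ahead of unstressed baselines. Evidence on E's size is limited, and the parent given both inducers measures it.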